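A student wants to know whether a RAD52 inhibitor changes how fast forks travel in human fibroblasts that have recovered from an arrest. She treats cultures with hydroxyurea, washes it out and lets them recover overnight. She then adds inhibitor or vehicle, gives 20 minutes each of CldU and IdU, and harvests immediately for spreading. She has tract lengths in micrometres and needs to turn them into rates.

A fibre tract forms as a moving fork incorporates label into its two new strands. Antibodies then reveal every stretch where at least one labelled strand remains. Visible length therefore equals the distance travelled during the pulse, minus any stretch later lost from both strands.

It follows that loss from just one strand is invisible. This matters when labelled forks are held in hydroxyurea to test protection, particularly with RAD52 impaired, and S1 nuclease is then needed to remove the surviving strand. Here, however, the arrest ended before labelling, and harvest followed the pulse at once. The labelled DNA never sat through a block, so there is no such loss to uncover. Ordinary spreads give the distance she wants.

She should select fibres with adjoining CldU and IdU segments, which identify forks already moving when the second pulse began. With the customary spreading factor of 2.59 kb per micrometre, or her own calibration, the rate is:

Speed in kb/min = IdU length in µm × 2.59 ÷ 20.

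She can then compare median speeds for inhibitor and vehicle across independent experiments.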